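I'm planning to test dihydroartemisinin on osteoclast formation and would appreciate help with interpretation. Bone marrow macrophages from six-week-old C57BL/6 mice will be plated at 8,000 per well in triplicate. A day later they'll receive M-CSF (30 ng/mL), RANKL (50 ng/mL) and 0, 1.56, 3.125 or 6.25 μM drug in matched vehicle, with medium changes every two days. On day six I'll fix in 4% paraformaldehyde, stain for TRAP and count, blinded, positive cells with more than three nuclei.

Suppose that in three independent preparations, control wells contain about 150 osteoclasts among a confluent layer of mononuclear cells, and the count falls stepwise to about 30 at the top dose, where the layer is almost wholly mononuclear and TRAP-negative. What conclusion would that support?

The count responds to cells that have survived, acquired TRAP activity and fused, so losing any of these would lower it. Dihydroartemisinin can be cytotoxic, and fusion depends on density, making precursor loss the main alternative. If killing explained an 80% fall, however, top-dose wells should be sparse, with survivors still turning TRAP-positive under RANKL. Instead, a layer of mononuclear cells remains and is almost wholly TRAP-negative. Modest death or slower proliferation could go unnoticed, but would not explain that pattern.

The drug might also conceivably hide the stain by inhibiting TRAP. It is removed before staining, though, and a masked enzyme would leave large, unstained multinucleated cells. These are absent, and the remaining 30 osteoclasts still stain. A block of fusion alone would likewise look different, leaving many TRAP-positive mononuclear cells.

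The result therefore supports dose-dependent inhibition of RANKL-induced osteoclast differentiation, by about 80% at 6.25 μM, acting before TRAP expression and fusion rather than mainly by killing precursors. Counting nuclei or running a parallel viability assay would quantify any minor toxicity. The molecular target and any effect on resorption by mature osteoclasts remain separate questions.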